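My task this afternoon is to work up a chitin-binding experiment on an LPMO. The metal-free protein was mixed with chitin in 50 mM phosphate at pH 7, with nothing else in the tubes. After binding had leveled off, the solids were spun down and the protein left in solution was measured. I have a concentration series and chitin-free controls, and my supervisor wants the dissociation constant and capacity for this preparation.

Phosphate would concern me if I were measuring turnover, because it can slow copper reduction and hasten peroxide-driven inactivation in some LPMOs. This protein has no copper, and the tubes contain no reductant or peroxide, so neither process can occur. I can do the ordinary analysis. I'll subtract free protein from the matching chitin-free control, express the bound amount per gram of chitin, and fit B = B_max × F/(K_d + F), where F is free protein concentration. After checking residuals, I'll report both parameters for the metal-free protein in this buffer.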